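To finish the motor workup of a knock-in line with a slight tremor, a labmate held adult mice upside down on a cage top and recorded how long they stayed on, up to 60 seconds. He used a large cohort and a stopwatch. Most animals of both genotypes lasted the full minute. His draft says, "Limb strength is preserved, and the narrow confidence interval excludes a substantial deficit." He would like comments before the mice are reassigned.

Retest these mice on a single thin rod before claiming that strength is preserved. On a cage top, a weak mouse can stay in one spot, hook its hind paws and wind its tail around a bar, earning the same time as a littermate that climbs everywhere. His narrow interval is therefore compatible with considerable weakness.

Mount a metal rod, 3 mm thick and about 90 cm long, between posts some 60 cm above padding. Give each mouse three trials of up to 60 seconds. Record falls, lifting of the hind paws and travel, and count arrival at a post as success. Healthy mice usually inch along upside down, whereas impaired ones dangle by their forelimbs. Analyze each trial separately with Welch's test, or censor successes if they are common, and confirm that most controls cope after practice.

He should also film the cage-top test and score movement, hooking and tail wrapping, since the evidence for this compensation is qualitative and comes from one line. Rod failure can reflect coordination too. For now, the draft should say that hang times did not differ and strength is unresolved.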